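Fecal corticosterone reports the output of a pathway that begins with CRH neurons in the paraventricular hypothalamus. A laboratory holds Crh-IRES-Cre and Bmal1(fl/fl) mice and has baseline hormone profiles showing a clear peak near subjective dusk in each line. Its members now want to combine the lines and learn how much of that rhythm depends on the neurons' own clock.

Convention keeps Cre heterozygous, which here can leave BMAL1 in place. A neuron loses its clock only when both floxed alleles recombine. Cells that escape keep time, so corticosterone looks normal whether or not their clock matters. More Cre should mean fewer escapes, so intercross Crh(Cre/+); Bmal1(fl/fl) mice and study Crh(Cre/Cre) offspring. Doubling the insertion could itself affect the hormone, so add Crh(Cre/Cre); Bmal1(+/+) controls, which must be normal. Because results differ between laboratories, check this reasoning by co-staining CRH and BMAL1 at both Cre doses.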